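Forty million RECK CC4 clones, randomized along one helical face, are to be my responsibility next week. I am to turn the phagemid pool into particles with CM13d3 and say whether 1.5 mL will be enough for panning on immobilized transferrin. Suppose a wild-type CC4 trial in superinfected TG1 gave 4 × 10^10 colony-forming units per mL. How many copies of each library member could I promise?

A quick answer of 1,500 copies would be wrong by orders of magnitude, because it borrows the parent's titer. After CM13d3 superinfection, a randomized CC4 pool yields several logs less. A thousandfold shortfall, for instance, would leave one or two copies per clone, with many clones missing from the tube altogether. Harmful variants reinfecting the producers through F pili might be responsible, but I don't need to settle that to fix it.

I will make the particles in DH5alpha that already harbors CM13d3, which brings the library back to parent-like yields. That means extracting the pool from TG1 grown without helper and doing enough electroporations to collect 120 million transformants, for about 95% retention of equally abundant clones. Following recovery, I will add 50 µg/mL ampicillin and 70 µg/mL kanamycin and shake overnight at 32°C in a flask without baffles.

Next morning I will spin out the cells and count infectious particles on TG1 using ampicillin plates. The figure I report will be that library titer multiplied by 1.5 mL and divided by forty million.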